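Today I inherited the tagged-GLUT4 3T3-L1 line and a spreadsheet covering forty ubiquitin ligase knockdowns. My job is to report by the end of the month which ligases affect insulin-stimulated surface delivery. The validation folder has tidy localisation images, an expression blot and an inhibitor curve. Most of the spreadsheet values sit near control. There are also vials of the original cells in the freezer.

A quick report would call those ligases irrelevant when the reporter might simply miss their effects. Nothing in the folder tests sensitivity to depletion. I know of this failure in only one construct, so I'll check ours.

I'll thaw the parental cells, deplete ten known regulators comparably in both lines, and stain surface GLUT4 and transferrin receptor. After dividing by non-targeting controls, I'll regress reporter responses on parental ones. I need a slope near one with replicate-level scatter. If only the receptor achieves that, I'll suspect the reporter. Either way, I'll retest key negatives on endogenous GLUT4.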